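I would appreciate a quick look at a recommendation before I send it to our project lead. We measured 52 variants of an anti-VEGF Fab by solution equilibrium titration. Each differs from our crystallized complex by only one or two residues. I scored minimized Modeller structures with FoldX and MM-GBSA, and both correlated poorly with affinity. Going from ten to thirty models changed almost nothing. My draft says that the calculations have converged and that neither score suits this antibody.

Sent today, your draft would blame the scores for a failure that may belong to the structures. The plateau shows that more Modeller models will not help. An average can settle perfectly well on an error that every model contains, even one residue away from a crystal structure.

Hold the recommendation until you have a Rosetta comparison. Start from the same crystal, create roughly twenty structures for the parent and each variant, and pass them through your existing minimization. Rerun both scores, retaining FoldX's repair step, and correlate the variant means with RT ln Kd. Put the four builder and score results side by side, bootstrap the variants to get intervals on their differences, and validate the best on variants that played no part in choosing it.

If a score recovers, recommend it along with the builder it needs. Large recoveries are possible, but too few systems have been examined to promise one. If both scores stay poor with both builders, and assay noise is small relative to your affinity range, you have much firmer grounds for moving on.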